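**Study guide: attachments and analysis**

Anything fastened to a small molecule can change what it touches. In leaves, interacting proteins can be located by giving each a piece of a fluorescent protein. Swapping the pieces may leave fluorescence intact while one class of organelle goes dark, possibly because a targeting signal is obstructed. One construct cannot reveal its own bias.

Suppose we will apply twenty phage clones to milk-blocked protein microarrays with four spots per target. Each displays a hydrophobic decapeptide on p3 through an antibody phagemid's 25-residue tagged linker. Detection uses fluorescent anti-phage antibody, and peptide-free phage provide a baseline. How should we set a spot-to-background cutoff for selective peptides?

| Role | Leaf | Array |
|---|---|---|
| Subject | Tiny membrane protein | Decapeptide |
| Addition | Fluorescent piece | Tagged linker |
| Possible mistake | Location missed | Selectivity missed |

The array's likely error comes from knowledge of ELISA: a hydrophobic peptide combined with a long tagged linker can bind blocked wells while control clones stay clean. This is unexplained, and only suspected on slides, but it would depress the ratios.

Before fixing a cutoff, rebuild high-background clones with just three alanines before p3. Compare both formats at matched virion concentrations, including peptide-free versions. Where background fades and target spots persist, calculate the ratio from the short construct.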